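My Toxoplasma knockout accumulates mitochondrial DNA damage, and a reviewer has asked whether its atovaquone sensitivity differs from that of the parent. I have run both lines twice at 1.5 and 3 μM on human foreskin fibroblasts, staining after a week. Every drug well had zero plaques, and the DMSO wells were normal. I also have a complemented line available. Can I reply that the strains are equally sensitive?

Repeat the experiment with the treated plates kept in drug until about day 12. Mutants like yours can survive atovaquone but grow so slowly that a one-week stain scores them as dead. Two zeros therefore cannot establish equal sensitivity. Shortening the exposure would not settle it either, as you would then be measuring recovery after washout.

1. Seed about 500 tachyzoites per well on confluent fibroblasts, including your complemented line. Allow 4–5 drug-free hours for invasion.
2. Remove the medium and free parasites. Add your two doses or matched DMSO, and leave them on until fixation.
3. Avoid moving the scoring plates. On days 5 and 7, view spare treated plates at high magnification. Groups of healthy vacuoles with no clearing are survivors that need longer.
4. Fix one treated set on day 5 to catch rapid growth.
5. Fix the DMSO wells, kept on separate plates, on days 5–7 before plaques run together.
6. Fix the main treated plates for every line together at about day 12.
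7. Use methanol followed by crystal violet, and count plaques of all sizes under a stereomicroscope.
8. Calculate each line's survival as 100 × drug plaques / DMSO plaques, and give the reviewer both fixation times.

Abundant plaques on day 5 point to resistance and make the extension unnecessary, whereas exclusively late plaques point to tolerance. Retest survivors from an unfixed day-12 well. High survival with the same lag argues for population-wide tolerance over rare mutants. Check specificity with unrelated drugs, such as pyrimethamine and clindamycin, over the same period. Complementation may rescue only partly, since old mitochondrial DNA damage can remain.

The support for this schedule is limited to one lineage, so verify the timing on your spares. Late plaques also cannot tell you whether parasites replicated slowly throughout or paused and regrew as the drug decayed.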